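Induced knockouts in the mouse testis are intended to supply sperm precursors lacking a chosen protein. The protein can vanish within days, but cells that depend on it then die. Late samples are dominated by cells that kept the gene, however many mice are examined.

Manganese-enhanced MRI is intended to show where a brain region sends its fibres. Some destinations gain signal within hours and lose it overnight, probably because the injection site empties while clearance continues. In each method the informative state is temporary, and replicating a late measurement only makes a biased answer more precise.

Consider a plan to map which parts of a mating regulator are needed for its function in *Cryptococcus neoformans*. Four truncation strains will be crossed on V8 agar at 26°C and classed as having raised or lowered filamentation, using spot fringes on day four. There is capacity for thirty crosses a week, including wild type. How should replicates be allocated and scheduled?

Every replicate would share one long delay after mixing, just as every mouse shares the delay after injection. A strain that has lost repression can filament by about 8 hours yet show a thinner late fringe than wild type, probably because its response shuts down earlier. Six concordant replicates could put it in the wrong class.

Experience varies between laboratories, so spend the first week checking for this reversal. Beside the spots, spread diluted, count-matched mixtures on moist V8-coated slides. Sparse spreading is a requirement particular to this assay, in which the interior can retain a difference that the edges lose. Mix at 2 p.m. and observe at 10 p.m., then at 8 a.m. and, a day later, 10 a.m., giving 8, 18 and 44 hours. Thereafter, replicate on separate days, always including wild type. Class a truncation as raised when it starts earlier and has more interior filaments per microcolony, even if its fringe is thin.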